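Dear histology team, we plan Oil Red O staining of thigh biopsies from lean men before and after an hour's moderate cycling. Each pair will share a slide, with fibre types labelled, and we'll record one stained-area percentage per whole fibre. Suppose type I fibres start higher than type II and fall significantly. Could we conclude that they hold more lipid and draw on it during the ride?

Variation between staining runs can't explain such a fall, because the paired sections are processed together. We also checked whether your claim depends on where the signal lies, since a dye with uneven sensitivity can misplace a change. Oil Red O can make depletion throughout a fibre seem restricted to its rim, possibly owing to background and membrane staining.

That requires splitting the fibre into regions, and you take a single value from each. At that scale, Oil Red O and BODIPY 493/503 differ in absolute values but agree on the ranking of fibre types and on type I depletion.

So yes, both conclusions would stand. Go ahead with your stain, use uniform thresholds, measure at least 13 fibres of each type per biopsy, and compare the paired means across participants.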